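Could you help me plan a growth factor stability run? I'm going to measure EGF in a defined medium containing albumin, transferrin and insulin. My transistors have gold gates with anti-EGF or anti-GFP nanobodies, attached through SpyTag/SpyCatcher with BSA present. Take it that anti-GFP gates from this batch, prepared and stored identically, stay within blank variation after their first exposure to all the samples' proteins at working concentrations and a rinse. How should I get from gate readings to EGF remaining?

Use ordinary control subtraction, with the gates as they are.

That approach goes wrong when contact with nontarget proteins leaves an anti-GFP gate at a higher potential, which can happen even with BSA and rinsing. If binding lowers the sensing gate's potential, subtracting a rise it doesn't share looks like extra target, and buffer blanks can't reveal this. The remedy then is to keep both kinds of gate overnight at 4 °C in 10 nM lysozyme in 1× PBS. Your matching controls, however, stay steady after meeting the very proteins you will use, so you can skip that soak.

Incubate the gates in a 1× PBS blank for 15 minutes, wash, and take baselines in 0.001× PBS. Apply each sample or standard for 15 minutes at room temperature, mixing every 5 minutes, then wash and read in 0.001× PBS again.

Put the detection threshold three standard deviations beyond the mean control response. Subtract each control response from its partner's, convert using EGF standards in your medium, and report each concentration as a fraction of the starting value.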